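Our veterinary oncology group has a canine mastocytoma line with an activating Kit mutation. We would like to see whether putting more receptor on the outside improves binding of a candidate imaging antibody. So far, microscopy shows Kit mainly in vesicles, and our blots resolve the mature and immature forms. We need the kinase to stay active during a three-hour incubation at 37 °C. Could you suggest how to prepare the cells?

Plan on inhibiting clathrin and raft uptake at once. With a clathrin inhibitor by itself, active Kit tends to take the raft route and gets broken down over about three hours. You could end up rejecting a good antibody because its target had gone.

Run a pilot before using the candidate. The evidence for rescue is qualitative and comes from mouse cells, and experience elsewhere is mixed, so your dog line needs its own test.

Split a culture four ways: solvent, Pitstop 2 at 50 µM, filipin at 1 µg/mL, and the two together. Make the filipin fresh, shield it from light, and leave the drugs in throughout. At three hours, stain half of each sample with your established Kit antibody and lyse the remainder.

The deciding measurement is the upper, mature Kit band divided by a loading control such as p85. Look for a drop with Pitstop 2 that the combination prevents, accompanied by clear plasma membrane staining. When you have both, test the candidate's binding under the combined treatment.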